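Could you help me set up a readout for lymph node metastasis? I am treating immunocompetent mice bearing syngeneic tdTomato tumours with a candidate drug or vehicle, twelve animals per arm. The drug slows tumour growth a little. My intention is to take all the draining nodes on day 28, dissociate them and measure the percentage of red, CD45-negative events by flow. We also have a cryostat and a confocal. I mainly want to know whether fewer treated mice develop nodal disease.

Keep the nodes intact, because you need to see which structures hold the red signal. In hosts like yours, tdTomato from the primary collects on follicular dendritic cells (FDCs) independently of metastasis. These cells are CD45-negative, so your gate would not reject them. They can supply much of a node's fluorescence in both arms, making an effective drug look weak.

1. Replace day 28 with a target tumour size within your welfare limits, or slower growth could masquerade as less spread. Write down each tumour's weight and time since implantation.
2. Fix and freeze the nodes, then cut a minimum of three well-separated levels. Go all the way through if tiny deposits would change your answer.
3. Combine CD21/35 and IgD antibodies with DAPI and native tdTomato. This is the essential stain, since IgD shows the follicles and bright CD21/35 shows their FDCs. Label the next section for CD169 and LYVE-1 to find sinus macrophages and lymphatics.
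4. Mask out red meshwork that tracks the FDCs, together with red granules inside macrophages. Demanding clusters is no substitute, because FDCs are contiguous too.
5. Have someone hide the treatment labels. Count a cell only if it is intact, nucleated, filled with reporter and negative for those markers. Settle doubtful cells beside follicles with z-stacks. Avoid excluding by podoplanin, which tumour cells can switch on in the animal.
6. Apply a positivity threshold agreed in advance to each mouse. Also report burden as 100 × summed confirmed tumour area / summed node area.

Before unblinding, revisit positives whose red lies entirely in follicles. If possible, include mice carrying a labelled line that rarely spreads, as their nodes show what protein transfer looks like.

This advice rests on a single mammary model, without a measured false-positive rate or an optimal spacing for sections. Keeping the masked FDC area as its own measurement will tell you how large the problem is in your hands.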